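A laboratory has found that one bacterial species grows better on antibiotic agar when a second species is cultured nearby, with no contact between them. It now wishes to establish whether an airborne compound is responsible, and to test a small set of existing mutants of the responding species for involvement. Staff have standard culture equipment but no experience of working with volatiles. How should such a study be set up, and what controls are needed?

Use two-compartment Petri dishes, which share air but keep the agar separate. Inoculate the producer on plain medium on one side and incubate for 24 hours. Then spot 5 µl of tenfold dilutions of the responder on antibiotic agar opposite. First test about 0.5, 1 and 2 times the MIC to find the clearest effect. Keep agar volumes and sealing identical, count colonies, and repeat on three days.

The essential controls are sterile medium in place of the producer, the responder as its own neighbour, and antibiotic-free agar to reveal general growth stimulation. Box treatments separately, because volatiles travel between plates. Activated charcoal in a third compartment supports a volatile if it removes the effect, although it traps ammonia poorly. If the producer swarms, use separate small open dishes inside a larger closed one.

Check the responder's agar pH early, using phenol red or a surface electrode. Ammonia is a common cause, and raising pH changes the activity of many antibiotics. Loss of protection with 100 mM MOPS at pH 7, or with a small dish of dilute acid as a trap, points that way. Otherwise, send cultures and medium blanks for headspace GC-MS.

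Finally, measure each mutant's MIC and test it beside the parent at equivalent inhibition, with and without the producer. Confirm any loss of response by complementation. If the compound proves to be indole, retest unprotected mutants with 0, 0.1, 0.25, 0.5 and 1 mM in the agar before calling a gene required, since a mutant may simply need less or more indole than the parent.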